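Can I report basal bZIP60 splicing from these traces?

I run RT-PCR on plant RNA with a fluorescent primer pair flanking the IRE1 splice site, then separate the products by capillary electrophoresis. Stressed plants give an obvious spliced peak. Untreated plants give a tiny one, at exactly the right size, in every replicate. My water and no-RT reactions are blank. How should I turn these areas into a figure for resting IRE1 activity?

Best answer: Entirely unspliced bZIP60 template can yield a small, reproducible peak at the spliced position, probably because PCR has to cross a double hairpin. That could be your whole resting signal. Your blanks cannot reveal it, since they contain no amplifiable unspliced template.

Amplify replicates of genomic DNA, which has no spliced molecules, at roughly your samples' unspliced input. Keep the primers, polymerase, cycling and electrophoresis run the same. Then dilute your template to see whether both peaks respond linearly.

If they do, calculate spliced / (spliced + unspliced) from the molar signals, calling it f for samples and b for genomic DNA. Percent spliced is 100 × (f − b) / (1 − b).

If the unspliced signal saturates, any percentage will be inflated. Read copies from a dilution series of in vitro transcribed spliced RNA, and subtract the genomic background in the same units.

Claim splicing only when the uncorrected value exceeds the background mean by three standard deviations. Otherwise write "no splicing detected above background," which leaves lower activity possible.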